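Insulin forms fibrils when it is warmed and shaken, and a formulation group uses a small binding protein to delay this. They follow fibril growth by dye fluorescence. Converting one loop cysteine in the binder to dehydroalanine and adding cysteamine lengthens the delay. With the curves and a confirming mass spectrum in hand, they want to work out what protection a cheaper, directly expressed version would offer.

Most people would encode lysine and expect equal protection. But consider how the sample arose. Elimination flattens the alpha carbon, and addition restores it in either configuration. At total concentration c and D fraction f, the curves therefore reflect fc of D protein plus (1 − f)c of L, possibly with altered loops. Translation supplies only L, whose activity these curves cannot isolate. The gain therefore need not transfer, although how often it fails is unknown. Titrate parent, adduct, lysine variant and chemically treated lysine variant together, and retain the chemistry unless encoding matches it.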